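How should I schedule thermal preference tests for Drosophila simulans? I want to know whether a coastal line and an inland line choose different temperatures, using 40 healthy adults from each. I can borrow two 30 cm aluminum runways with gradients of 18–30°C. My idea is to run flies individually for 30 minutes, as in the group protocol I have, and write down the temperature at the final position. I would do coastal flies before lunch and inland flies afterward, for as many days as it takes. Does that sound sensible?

Mix the two lines within a fixed daily window, and find out whether you can shorten the wait. Adult Canton-S Drosophila melanogaster choose warmer temperatures as the day advances. If your species does likewise, the inland line would look more warmth-loving simply because it goes after lunch.

Single Canton-S flies on a 30 cm gradient also give about the same mean at three minutes as at 10–20 minutes. That agreement isn't established for D. simulans, so begin with a timing check.

1. Coat the walls and ceilings with Fluon. Keep the light constant, the room around 25°C and the humidity at 50–65%.
2. Allow the gradients 10 minutes to equilibrate, and verify any infrared thermometer against a contact probe. Recheck each gradient between flies.
3. Choose a two-hour slot, such as 2:30–4:30 pm, and alternate the lines on both runways.
4. Take about 12 flies per line. Release each alone, varying the starting point, and record the temperature at its position at 3, 10 and 20 minutes of the same trial. This will take about three afternoons on two runways.
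5. Look at each fly's readings and at the gap between the lines. Judge changes against the difference you hope to detect. A half-degree drift matters a good deal if you expect a one-degree difference.
6. If readings drift, as they would if flies were still traveling, wait until they level off, going beyond 20 minutes if necessary. If flies keep wandering, average several readings or track them. Add days to accommodate longer trials.

If both the individual readings and the gap hold steady, adopt three minutes. With one to two minutes of handling, each runway will take 24–30 flies per slot, so run your 80 flies over two afternoons, with both lines equally represented on each.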